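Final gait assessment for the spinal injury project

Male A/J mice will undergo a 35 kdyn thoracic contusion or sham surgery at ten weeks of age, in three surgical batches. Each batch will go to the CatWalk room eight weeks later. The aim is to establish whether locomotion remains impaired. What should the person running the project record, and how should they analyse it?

1. Record a few mice before surgery, ideally alongside C57BL/6, and record shams again at week eight. This establishes the baseline. Expect A/J shams to have abnormal print positions and a regularity index of roughly 50%.

2. Save at least three uninterrupted crossings per mouse, with speeds, and verify the paw labels. Slow runs and labelling errors can also produce poor scores.

3. Include both girdle support (time on the two forepaws or two hindpaws alone) and four-paw support as outcomes. This is the most important step, since these detect the lasting deficit that regularity and print position can miss.

4. Use A/J shams as the reference. Against another strain's norms, even uninjured A/J mice would look impaired.

5. Repeat each group comparison with speed in the model. Slower walking alone alters how long each paw combination stays down.

6. Score the Basso Mouse Scale in the same week. It gives an independent check and stays below normal after this injury.

7. Base the conclusion on the support results and Basso scores together. If they show impairment, report a persistent deficit even when regularity and print position match the shams.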